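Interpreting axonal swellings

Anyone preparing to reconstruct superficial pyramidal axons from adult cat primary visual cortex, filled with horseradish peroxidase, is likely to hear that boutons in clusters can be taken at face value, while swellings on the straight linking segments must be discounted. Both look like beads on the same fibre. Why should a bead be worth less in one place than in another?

A bead need not contain synaptic machinery. Almost all cluster boutons form synapses, but roughly half the linking swellings, counting the smallest, are bulges with mitochondria and no vesicles. Light microscopy shows the outline and cannot resolve the synapse. Why these bulges occur on linking segments remains unsettled.

Keep two counts, therefore, and reserve serial electron microscopy for conclusions that depend on the size of the discount. Credit clusters with about one synapse per bouton, and report linking synapses as 0.4 to 1 times the number of swellings.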